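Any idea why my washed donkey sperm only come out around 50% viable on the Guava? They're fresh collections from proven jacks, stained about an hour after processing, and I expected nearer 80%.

I'd suspect the wash and the hour's wait first. Equid sperm deteriorate quickly when pelleted hard and left in plain buffer, especially if they cool abruptly, so your 50% may be real even though the ejaculates were good.

Next time, dilute the gel-free semen at least 1:1 in prewarmed skim milk extender or INRA96, and spin once at 400 to 600 g for 10 minutes at room temperature. Leave a little supernatant, resuspend gently in extender to 25 to 50 million/mL, and hold at room temperature. Dilute into HEPES-buffered Tyrode's with 0.1 to 0.3% BSA just before staining, ideally within 15 minutes.

The next possibility is debris being counted as nonviable sperm. Milk particles and residual gel overlap sperm on scatter, so calculate viability from DNA-stained events only. With SYBR-14 and PI, that means excluding the double negatives. Check this in your existing files, and run a stained extender blank.

Staining or acquisition could also be off, particularly if you use ViaCount with default gates intended for somatic cells. Try 100 nM SYBR-14 for 10 minutes at 37°C, then 12 µM PI for five minutes. Set gates with fresh sperm, freeze-killed sperm and a 1:1 mix, which should give half the fresh viability. Stay below about 500 cells/µL, since a live and a dead sperm passing together can read as dead.

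To separate these in one session, test a single ejaculate before washing, straight after and an hour later, checking motility each time. If motility and viability fall together, you have found the damaging step. Try a cushioned spin or simple dilution if it's the wash. If motility stays near 80% while the Guava reads 50%, blame the measurement, and look for clumps of live sperm that would be gated out. Eosin-nigrosin on 200 cells makes a good fallback.

Should the raw semen also be poor, ask when the jacks were last collected. Rested males may need a few daily collections to clear aged sperm.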